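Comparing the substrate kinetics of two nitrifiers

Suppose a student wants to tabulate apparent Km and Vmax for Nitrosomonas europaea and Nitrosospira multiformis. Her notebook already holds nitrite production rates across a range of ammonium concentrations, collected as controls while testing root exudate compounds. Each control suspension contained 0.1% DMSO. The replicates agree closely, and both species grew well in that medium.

She should fill the table from fresh, solvent-free curves. Healthy growth can coexist with a fall of roughly a tenth to a third in both constants at this DMSO concentration. N. multiformis seems the more vulnerable species, so the comparison itself may be distorted.

Not every laboratory sees the same response. To check, divide about four independent washed cultures per species and measure complete curves with and without DMSO. Old controls are acceptable only when the 95% intervals for both paired parameter ratios sit inside a tolerance chosen beforehand.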